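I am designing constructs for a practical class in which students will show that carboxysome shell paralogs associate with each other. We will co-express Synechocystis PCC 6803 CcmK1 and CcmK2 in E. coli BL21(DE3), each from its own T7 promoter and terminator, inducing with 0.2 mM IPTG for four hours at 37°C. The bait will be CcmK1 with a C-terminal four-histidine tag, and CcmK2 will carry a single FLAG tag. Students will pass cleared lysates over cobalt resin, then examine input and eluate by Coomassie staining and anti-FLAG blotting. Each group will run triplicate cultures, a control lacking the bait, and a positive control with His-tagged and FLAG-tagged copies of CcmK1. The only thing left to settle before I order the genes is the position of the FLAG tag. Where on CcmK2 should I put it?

CcmK1 and CcmK2 share almost the same compact shell domain and differ most at the C-terminus, where CcmK1 has a longer tail. That domain makes the contacts within a hexamer, so I would expect the two to form mixed rings readily, provided the tag leaves the fold alone. This rules out an internal insertion. The N-terminus is also less attractive, because the first beta strand begins within a few residues of the start, and changing the opening codons can alter translation. The C-terminus, by contrast, ends in a flexible stretch on the face of the hexamer, where there should be room for eight more residues.

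The C-terminal tails may contribute to contacts between hexamers, and an acidic FLAG tag could weaken stacking or sheet formation. That would matter if your students were building shells, but they only need the paralogs to come down together. Fewer large assemblies might even help, since sheets tend to be lost when the lysate is cleared. Having both tags on the same face is unlikely to cause trouble either, as both are short and mobile. Four histidines bind cobalt less tightly than six, but most mixed rings should carry several bait subunits, which strengthens their hold on the resin.

Four hours of T7 expression at 37°C could push some protein into the pellet, so a longer induction would not necessarily give more usable material. However, these small proteins generally express well, and an anti-FLAG blot needs very little, so I see no reason to change your conditions. The input lanes will show whether soluble prey is present, and the control lacking bait will reveal any CcmK2 that sticks to the resin by itself. Your CcmK1 pair will show whether capture and detection work in the students' hands. The paralogs may run close together on the Coomassie gel, but the blot identifies the prey regardless.

Put the FLAG tag at the C-terminus of CcmK2, immediately before the stop codon, and use the same position for the FLAG-tagged CcmK1 so that the positive control matches. I am fairly confident this will work, and I would go ahead and order the genes.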